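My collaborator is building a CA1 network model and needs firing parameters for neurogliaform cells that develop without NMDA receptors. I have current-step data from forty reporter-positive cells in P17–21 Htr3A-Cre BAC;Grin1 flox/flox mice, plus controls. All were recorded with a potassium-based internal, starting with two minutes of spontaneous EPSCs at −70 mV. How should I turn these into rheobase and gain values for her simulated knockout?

Sort the cells before fitting anything, or her model may inherit only half of any real change. Of your forty, perhaps ten lack synaptic NMDA current altogether, while around twenty will have NMDA/AMPA ratios above 1. Using juveniles instead of neonates doesn't improve those odds. Penetrance depends on the driver, with Nkx2.1-Cre giving virtually complete loss of the same allele's function, and my estimates are rough enough to need checking in your colony.

Your recordings lack ratios, so calibrate a stand-in. In fresh mutant and control cells, count spontaneous events under your original conditions. Then, with GABA receptors blocked, evoke AMPA current at −70 mV, block it, and evoke NMDA current at +50 mV with the stimulus unchanged. Check whether event rates above the control maximum, likely near 4 Hz, pick out ratios below the control minimum.

If they do, apply that threshold to your forty cells and fit the high-rate group. Use the others as probable escapers for within-slice comparison. Tell her the parameters describe hypofunctional cells, not proven nulls, and don't test event rate as an outcome, since you selected on it.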